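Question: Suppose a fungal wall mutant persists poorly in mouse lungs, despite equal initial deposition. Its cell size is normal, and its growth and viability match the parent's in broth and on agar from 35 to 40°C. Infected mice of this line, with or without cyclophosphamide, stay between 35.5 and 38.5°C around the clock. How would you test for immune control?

Model answer: Faulty delivery is the natural worry, but deposition is equal. Fitness in an animal is being inferred from culture, which misleads when culture spares the organism a stress that would expose its defect. A mutant checked only at 37°C may fail near the nightly 38°C, and cyclophosphamide, which can cool mice about 1°C, might then rescue it thermally.

That explanation requires relative fitness to change over the temperatures experienced. Here it is constant across a range enclosing those of both groups, so the conventional design applies.

Give parent or mutant to cyclophosphamide-treated and vehicle mice. Within each treatment, subtract mean log10 mutant burden from mean log10 parent burden. A smaller deficit under cyclophosphamide supports immune control.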